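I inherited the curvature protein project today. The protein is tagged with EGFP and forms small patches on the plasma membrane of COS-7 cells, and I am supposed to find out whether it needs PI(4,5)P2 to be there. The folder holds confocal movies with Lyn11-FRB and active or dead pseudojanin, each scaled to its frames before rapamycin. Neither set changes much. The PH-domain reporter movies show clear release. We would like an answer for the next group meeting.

What I lack is any cell without Lyn11-FRB. The anchor can itself reduce a protein's membrane localization. Dead-enzyme cells would share that loss, and scaling would relabel whatever remained as 100%. I could be watching a small, tightly bound remnant, however well the reporter responds.

My priority is therefore to image protein alone, protein plus anchor and the complete system without rapamycin, plus free EGFP separately. I will match expression, total DNA and time after transfection. Lipid reporters get their own wells, since they can displace the protein too.

For each cell I will calculate L = 100 × M/(M + C) from mean membrane and cytosolic intensities. I will compare those values directly and see whether the patches survive.

EGFP sets my floor, so complete release would leave 100 × L(EGFP)/L(baseline) on the scaled plots. Supposing the floor were 15, a baseline of 45 could fall to a third, whereas a baseline of 18 could only fall to about 83%. I could easily overlook that.

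If the anchor lowers L, I will try less of it or another tether. Neither fix is established, so I must see both a recovered baseline and reporter release with rapamycin. If L is unchanged and well above the floor, the movies are a fair test of retention over minutes.

Because they are negative, I also want an anchor-free test. I will co-express constitutively active 5-phosphatase IV for about 14 hours and compare with inactive enzyme and protein alone. A PI(4,5)P2 reporter should leave the membrane while a phosphatidylserine reporter stays. Loss only with active enzyme would support dependence, through recruitment, assembly or indirect effects. Direct binding would need PI(4,5)P2 vesicles, with and without phosphatidylserine.

I should not assume the anchor is guilty. The evidence concerns one oligomerizing protein, and oligomerization or membrane insertion could also explain flat traces.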